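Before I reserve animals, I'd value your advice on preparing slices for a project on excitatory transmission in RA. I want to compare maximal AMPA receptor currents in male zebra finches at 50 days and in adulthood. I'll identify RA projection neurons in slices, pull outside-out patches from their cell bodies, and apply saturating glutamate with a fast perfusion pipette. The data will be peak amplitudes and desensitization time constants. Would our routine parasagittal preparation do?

Nearly everyone would reach for straight parasagittal slices, and they suit this project well.

The angle becomes a concern when maximal currents are evoked by stimulating the HVC tract, in order to total or count its inputs to RA. A straight cut may then give smaller responses than a cut tilted by 26°, so one compares the two in age-matched males and keeps whichever recruits more. Your maximum comes from glutamate applied to an excised piece of membrane. It doesn't depend on how many HVC axons run through the slice or lie near a stimulating electrode.

Put your effort into healthy cells and reproducible solution exchange. Choose slices in which RA is clearly visible, and keep pipette size, holding potential and glutamate concentration the same at both ages. Check the exchange speed at the open tip after each patch, since slow application blunts the peak and distorts the time course.

Reserve the birds you need for the age comparison itself, and cut both groups with your routine straight preparation.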